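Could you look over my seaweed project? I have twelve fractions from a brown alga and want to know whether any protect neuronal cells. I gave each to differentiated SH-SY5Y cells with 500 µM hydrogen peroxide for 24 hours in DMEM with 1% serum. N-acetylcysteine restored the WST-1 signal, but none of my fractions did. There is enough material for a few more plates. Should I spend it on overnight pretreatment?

Spend it on a second medium first. DMEM with 1% serum can conceal protection that shows in Neurobasal without pretreatment. N-acetylcysteine works in either, so it cannot warn you of this.

1. After six days in 10 µM retinoic acid, and one day before dosing, move cells into serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and antibiotics. Keep a DMEM arm if material allows.
2. Titrate peroxide in each medium, including doses that match the injury. Your present dose may do about twice the damage in Neurobasal.
3. Check fraction toxicity in each, then add closely spaced dilutions together with peroxide for 24 hours. Include 1 mM N-acetylcysteine and 5 µM carnosic acid, a medium-sensitive reference.
4. Read WST-1 and LDH, with cell-free wells to catch interference from the extracts.
5. Calculate protection within each medium as 100 × (fraction with peroxide − peroxide alone) / (vehicle − peroxide alone), with confidence intervals, and test the fraction-by-medium interaction.

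Evidence for this effect is narrow and may not extend to seaweed. If carnosic acid fails in Neurobasal, check its stock and the injury level before accepting any negatives.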